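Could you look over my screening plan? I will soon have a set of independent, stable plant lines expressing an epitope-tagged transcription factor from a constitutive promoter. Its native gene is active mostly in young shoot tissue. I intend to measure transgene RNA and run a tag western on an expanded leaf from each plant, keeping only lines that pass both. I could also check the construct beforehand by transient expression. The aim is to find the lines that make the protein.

Change the rule that a line must pass a leaf western, because it can throw out plants that make the protein. With constitutively expressed, HA-tagged PLATZ1 in wheat, expanded seedling leaves have abundant RNA and no band. The same plants give a band from shoot apices with their nodes and from stems beginning to elongate, with no inhibitor needed. Your factor might be perfectly visible in leaves, and one preliminary gel will tell you.

First, choose a transcript-positive line and harvest both expanded leaves and the tissue where the native gene is most strongly expressed. That tissue is a sensible place to look, though the protein will not necessarily collect there. Load equal total protein, with nontransgenic samples of each tissue and a positive control for the tag. This gel matters most, since it determines what you harvest from every other plant.

Second, if the leaves have RNA but no band, isolate leaf protoplasts from that stable line. Incubate one portion with the proteasome inhibitor MG132 at 50 µM and another with the same volume of DMSO. Extract protein at zero, two and four hours. The inhibitor must act on living cells, so adding it to a finished extract is no substitute. Tagged PLATZ1 appears by two hours with MG132, while the solvent control is blank, and is stronger by four. Such a result would show that your leaf cells do produce the factor.

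Third, leave the transient assay out of the choice of tissue. Leaf protoplasts transfected with the PLATZ1 construct give a strong band unaided, despite the empty leaf lanes of stable plants.

Finally, screen the whole set at a single developmental stage in a tissue that gave a clear, specific band, using leaves if they qualify. Hold on to every blank, RNA-rich line until you have blotted its young shoot tissue and treated its cells with MG132.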